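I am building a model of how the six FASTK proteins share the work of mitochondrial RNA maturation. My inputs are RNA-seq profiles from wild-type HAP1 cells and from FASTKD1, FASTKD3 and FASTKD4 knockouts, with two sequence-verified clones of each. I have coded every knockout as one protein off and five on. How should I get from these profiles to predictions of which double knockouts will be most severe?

Unedited HAP1 cells can lack FASTKD2, so your "five on" may really be four, and a predicted FASTKD2 deletion might remove nothing. Findings vary among labs, so establish your own inputs before fitting.

Assay all six members in the parent by RT-PCR and western blot, beside expressing controls such as 143B for FASTKD2. Then blot every clone, as deleting one member can raise or lower another. Replace your on/off codes with those measured levels. If FASTKD2 is missing, limit predictions to the expressed members in that background, or restore it in parent and knockouts and profile them again.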